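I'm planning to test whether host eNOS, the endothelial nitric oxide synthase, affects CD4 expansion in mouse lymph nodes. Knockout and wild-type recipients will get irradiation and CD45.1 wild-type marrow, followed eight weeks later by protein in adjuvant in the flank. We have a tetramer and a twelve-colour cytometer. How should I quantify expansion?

You're removing something with several jobs in order to study one. The combined damage then tends to be assigned to that job alone. Virologists meet this with a Rev mutation that blocks self-association but also disturbs nuclear localization, making self-association seem indispensable for RNA export. Since eNOS regulates vessels, your hosts might deliver fewer precursors to the node, and you would mistakenly infer that it drives division.

That is conjecture for eNOS, but there is a thinly documented precedent. Irradiated iNOS knockouts can lose lymphocyte trapping that intact knockouts retain, turning an enhanced response into a reduced one. So measure swelling first. Divide each chimera type's total and bystander node counts by those of its own unimmunised controls, and do likewise for unirradiated mice of both genotypes. Use tetramer counts to quantify expansion only if those ratios are comparable.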